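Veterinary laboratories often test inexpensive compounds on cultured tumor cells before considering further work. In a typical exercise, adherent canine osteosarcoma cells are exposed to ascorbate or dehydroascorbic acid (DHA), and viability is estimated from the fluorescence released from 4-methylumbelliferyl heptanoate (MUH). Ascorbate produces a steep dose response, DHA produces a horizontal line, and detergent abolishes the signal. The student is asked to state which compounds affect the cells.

The horizontal DHA line rests entirely on esterase activity, which follows cell number only while activity per cell is constant. In glioblastoma cultures, DHA can reduce cell counts and cut total protein by up to half with little change in MUH, even though these measures agree for ascorbate. The detergent control cannot exclude such a partial effect. Evidence for the discrepancy is confined to a few glioblastoma lines, so its presence in canine cells must be tested.

Prepare separate plates for 24 and 48 hours. After reading MUH, immediately wash the wells with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinse with water, dry, and stain with 0.4% sulforhodamine B (SRB) in 1% acetic acid. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and measure absorbance at 520 nm minus 620 nm. Report both assays as 100 × (treated − blank) / (untreated − blank), beside counts from parallel wells.

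Where SRB and counts decline together, they outweigh unchanged fluorescence. A dead-cell stain is still needed to distinguish killing from slower growth.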